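Will the response still be there when you measure it? A tiny manganese injection into mouse cortex makes connected regions brighten on MRI. Even distant ones can light up within hours and fade by morning, probably because the source empties while clearance continues. A next-day scan undersells those connections. Any response that peaks and retreats can be misjudged from one late look.

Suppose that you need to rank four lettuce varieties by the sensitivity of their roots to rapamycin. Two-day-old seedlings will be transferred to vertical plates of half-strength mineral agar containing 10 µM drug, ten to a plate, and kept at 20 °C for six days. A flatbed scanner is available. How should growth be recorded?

Transfer corresponds to the injection, and a day-six scan to the next-day MRI. In Arabidopsis, this dose can stop slowing roots after one or two days, perhaps by coming out of solution. Lettuce needs checking, but if it also recovers, final lengths will make sensitive varieties look tolerant. One difference helps: a brain must be scanned repeatedly, whereas a marked plate preserves the root's history for a single scan.

1. Give every variety its own control plates, with equal solvent throughout, such as 0.1% DMSO.
2. Mark tips on the back of the plate at transfer and every 24 hours, looking for precipitate as you go.
3. Scan with a ruler on day six, and trace between marks.
4. Divide each day's mean treated growth by that variety's control growth on the same day.
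5. If inhibition holds steady, use total growth. If it fades, rank all varieties over the same early interval, while the drug is still acting.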